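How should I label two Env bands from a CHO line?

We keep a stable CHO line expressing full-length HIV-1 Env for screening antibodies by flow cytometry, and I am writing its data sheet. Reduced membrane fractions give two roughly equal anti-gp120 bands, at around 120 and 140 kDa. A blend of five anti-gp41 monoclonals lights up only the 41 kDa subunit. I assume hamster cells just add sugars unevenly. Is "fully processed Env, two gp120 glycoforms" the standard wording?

Antibodies that recognize free gp41 on a blot do not necessarily recognize it within gp160, and blending five is no guarantee. Since gp160 can also run around 140 kDa, about half of your "fully processed" signal may be precursor. For now, write "gp120 and putative uncleaved gp160."

The most useful follow-up is a blot with 2F5 at 2 µg/ml, provided your Env has its epitope in the membrane-proximal external region. Load parental CHO membranes and a comparable amount of known gp160 alongside. A faint but specific signal at 140, with nothing at 120, points to precursor. If the gp160 control stays blank, a negative tells you nothing.

Back this up by denaturing and reducing the sample, digesting fully with PNGase F and probing for gp120. A lone product near 60 kDa fits your glycoform idea, while products near 60 and 90 fit gp120 plus precursor. On lectin blots at about 2 µg/ml, GNA should prefer precursor, whereas AAL often prefers gp120 but may bind both.

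The antibody discrepancy is unexplained and rests on a single clone, so let your own results settle the label.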